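Dear colleague,

Whose protein is in a tube of lysed fat cells? Much of it can be albumin from the isolation, which survives repeated washes. The assay adds it to the little that the cells contain, and anyone loading a gel by that number loads too little cellular material.

Ask likewise whose dye is in a batch of chemically labeled virus-like particles. Stray membrane vesicles can hold almost all of it, leaving the intended particles barely marked. Each total is correct, but says little about a minor contributor until that is measured separately.

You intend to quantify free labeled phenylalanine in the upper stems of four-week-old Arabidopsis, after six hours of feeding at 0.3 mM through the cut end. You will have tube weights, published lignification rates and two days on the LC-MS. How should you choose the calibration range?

Those weights offer a similar total, all the label that entered. Deduct published consumption, and the balance still includes metabolized and untraced label, your equivalent of albumin and vesicles. Standards built on it could sit a hundred times too high. Albumin can be left out of a buffer, but your feed has to pass through the lower stem, so do as the particle workers must and examine the contributors individually.

The lowest 2 cm, busy making lignin, probably captures the precursor, and apparently consumes it faster once supplied. Free label higher up is 20–30 times lower, however uniform the unlabeled pool. Spend your first day on rinsed, consecutive 2 cm pieces. If the base holds around 70 nmol/g, center the upper-stem curve near 4, run it from about 0.2 to 100, and refine it against an upper-stem extract.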